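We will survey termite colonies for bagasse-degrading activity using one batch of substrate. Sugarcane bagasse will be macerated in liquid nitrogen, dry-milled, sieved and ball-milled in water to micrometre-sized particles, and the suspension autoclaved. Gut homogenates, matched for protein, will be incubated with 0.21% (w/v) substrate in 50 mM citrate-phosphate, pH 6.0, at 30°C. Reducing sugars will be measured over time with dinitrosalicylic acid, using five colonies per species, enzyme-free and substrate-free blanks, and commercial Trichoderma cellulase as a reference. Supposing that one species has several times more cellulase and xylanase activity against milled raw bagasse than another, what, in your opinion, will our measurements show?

The more active species should release reducing sugars clearly faster, by roughly the same several-fold factor if you compare initial rates per milligram of protein. Five colonies per species should resolve that gap unless colonies vary unusually widely.

Autoclaving could slightly alter the particles or release some soluble sugar. However, ordinary autoclaving in water at about 121°C is mild beside the acid or much hotter treatments used to open up bagasse, so the substrate remains essentially milled raw lignocellulose. Both species also receive the same batch, so a modest change in digestibility would move their rates together. To erase a several-fold difference, it would have to favour one species' enzymes very strongly, which is implausible here. Any sugar released by heating is subtracted with the enzyme-free blank.

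The substrate-free blank covers sugars brought in with the gut contents, and the Trichoderma reference checks consistency between runs. Dinitrosalicylic acid will report cellulase and xylanase products together. Take your slopes from the early, linear period, since the curves will flatten as accessible substrate is consumed.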